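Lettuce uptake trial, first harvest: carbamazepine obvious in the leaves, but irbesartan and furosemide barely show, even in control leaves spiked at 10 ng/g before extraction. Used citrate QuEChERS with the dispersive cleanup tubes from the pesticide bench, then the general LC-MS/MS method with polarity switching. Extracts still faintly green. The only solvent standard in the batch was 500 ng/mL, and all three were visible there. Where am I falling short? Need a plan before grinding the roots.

My best bet is the cleanup. Pesticide tubes usually contain PSA, which binds acidic compounds such as furosemide and irbesartan while letting neutral carbamazepine through. Check the label for graphitized carbon too, as it can add to the loss. However, you haven't yet shown that the instrument can see your spike. With 10 g of leaf in 10 mL of acetonitrile, it gives about 10 ng/mL, fifty times below your standard.

First, run solvent standards from 1 to 50 ng/mL. If 10 is weak, make a method for just these three, with longer dwell times. Use negative mode for furosemide (m/z 329 to 285 and 205) and positive for irbesartan (429 to 207). Furosemide often responds better with less formic acid, so try 0.01%. If irbesartan stays weak in solvent, try 1 mM ammonium fluoride in place of the mobile phase acid. Sartans can ionize much better with it, but the gain may depend on your source, so recheck all three drugs.

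Next, spike control leaves at 100 ng/g, so that losses are measurable, and inject the extract with and without cleanup. Also spike blank extracts of both kinds at the equivalent level just before injection. Duplicates will do.

If skipping cleanup restores the peaks, leave it out or use only C18 and magnesium sulfate, about 25 and 150 mg per mL. A faint green colour is acceptable. If the extracts spiked last are much weaker than the solvent standard, you have suppression, so try a fivefold dilution and use matrix-matched calibration, ideally with labelled internal standards. If those look fine but recovery is poor even without cleanup, extract with 1% formic acid in acetonitrile and unbuffered salts. The fallback is methanol/water extraction followed by dilution and HLB cleanup at pH 3.

Use amber vials and run acidified extracts promptly, because furosemide degrades in light and acid. Keep the roots frozen until you get consistent recovery of about 70% or better at 10 ng/g, then confirm that in control roots and re-extract the leaves. The treated leaves may still be low, since both drugs generally move into foliage much less readily than carbamazepine.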